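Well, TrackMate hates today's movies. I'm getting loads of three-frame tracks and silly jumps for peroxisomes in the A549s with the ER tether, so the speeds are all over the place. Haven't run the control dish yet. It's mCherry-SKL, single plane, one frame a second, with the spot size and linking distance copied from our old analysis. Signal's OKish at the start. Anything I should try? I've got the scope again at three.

Most likely TrackMate is losing spots as they bleach or leave focus, then linking to their neighbours. Before three, try these on one cropped cell:

1. Preview detection on the first and last frames, using LoG at about 0.5 µm. Late dropouts suggest bleaching, while flicker throughout suggests threshold or focus.
2. Check the pixel size and frame interval, since the old settings depend on calibration.
3. Try 1 µm linking, with gap closing limited to one missed frame and the same distance.

If fast movers still break up, acquire at 3 to 5 frames a second for a minute, with focus lock and modest laser power. Start with the control dish and track one movie immediately, then keep those settings for both.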